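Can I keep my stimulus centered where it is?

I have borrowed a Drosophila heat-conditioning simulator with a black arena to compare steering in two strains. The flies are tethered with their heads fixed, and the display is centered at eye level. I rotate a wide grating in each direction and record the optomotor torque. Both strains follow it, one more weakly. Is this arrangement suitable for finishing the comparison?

Keep the display where it is and finish the comparison. Elevation becomes a concern when flies must remember heat-paired patterns on black, because eye-level placement can then leave almost no memory. You are measuring the immediate response to a wide moving grating, which shows no clear dependence on elevation. For each fly, take half the difference between mean torque during clockwise and counterclockwise rotation. Compare those values between strains, keeping speed, contrast and mounting consistent, and read a reliably smaller value as a weaker optomotor response.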